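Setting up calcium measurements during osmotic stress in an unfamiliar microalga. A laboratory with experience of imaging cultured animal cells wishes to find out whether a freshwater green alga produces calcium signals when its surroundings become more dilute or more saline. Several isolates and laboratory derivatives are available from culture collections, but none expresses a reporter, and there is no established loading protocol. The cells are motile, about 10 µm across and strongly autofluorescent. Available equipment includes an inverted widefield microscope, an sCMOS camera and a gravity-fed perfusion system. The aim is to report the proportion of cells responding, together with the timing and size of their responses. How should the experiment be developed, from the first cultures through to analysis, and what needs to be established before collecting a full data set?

Start with a pilot to establish loading, immobilisation and a reproducible stimulus. Grow two or three walled, wild-type isolates in defined medium, sampling in exponential phase at a fixed time of day. Wall-deficient derivatives may load more easily, but in Chlamydomonas they can be silent on dilution yet more sensitive to salt. The cause is uncertain and your alga may differ, so test each stress separately, always including a walled isolate.

Check unloaded cells for autofluorescence, using bandpass filters to exclude chlorophyll emission. AM dyes often load poorly or enter vacuoles, so try biolistic delivery of 10 kDa Oregon Green BAPTA dextran with Texas Red dextran as a reference. Allow a few hours for recovery. Electroporation is the fallback, while encoded reporters suit longer projects.

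Attach cells to coverslips coated with 0.01% poly-L-lysine. Try graded dilutions down to nearly pure water, since mild steps may do nothing, and 25 to 300 mM NaCl, holding pH and calcium (about 0.3 mM) constant, with osmotically matched sorbitol for comparison. Record at 5 to 10 frames per second, for one minute before switching and five afterwards. Time solution arrival with dye.

Before scaling up, establish that cells stay healthy, the dye is cytosolic, and illumination and sham switches trigger little activity. Confirm that a positive control works (ionomycin can be unreliable in algae), and test calcium dependence with EGTA.

Calculate background-subtracted ratios, then fix exclusion rules and event thresholds using the controls. Spikes can be small with these dyes, so start near 3% above baseline if noise allows. Report the proportion responding, latency, amplitude and duration from at least three independent cultures, treating cultures as replicates.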